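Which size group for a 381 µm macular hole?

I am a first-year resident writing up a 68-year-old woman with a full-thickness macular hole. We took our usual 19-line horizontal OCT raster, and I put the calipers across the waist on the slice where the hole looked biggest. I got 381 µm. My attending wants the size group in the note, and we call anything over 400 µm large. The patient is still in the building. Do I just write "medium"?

Best answer: It is probably large. The size you need is the narrowest gap within the hole's widest meridian. Holes are often oval, and roughly three times in four that meridian is off-horizontal, so a raster like yours reads about 45 to 50 µm low on average.

Take about 24 radial sections centered on the hole, choose the one where it is widest, and measure the waist parallel to the pigment epithelium. Failing that, write "381 µm, horizontal raster, probably large." The allowance rests on limited evidence and varies widely between eyes, so rescanning is your best check.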